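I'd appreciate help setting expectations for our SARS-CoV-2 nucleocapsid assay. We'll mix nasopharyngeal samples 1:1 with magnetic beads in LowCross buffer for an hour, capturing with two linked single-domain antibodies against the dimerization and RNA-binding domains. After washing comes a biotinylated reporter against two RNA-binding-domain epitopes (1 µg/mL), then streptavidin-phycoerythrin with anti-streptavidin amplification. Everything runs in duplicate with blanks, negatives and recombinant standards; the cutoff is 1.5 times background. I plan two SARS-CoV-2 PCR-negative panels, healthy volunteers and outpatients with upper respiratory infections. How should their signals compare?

Consider a nucleocapsid molecule from a seasonal coronavirus, which some of the outpatients may carry. During the hour with the beads it meets the capture antibodies repeatedly, and its overall fold resembles their target. However, it shares only roughly a quarter to a third of its sequence with SARS-CoV-2 nucleocapsid, so most exposed surfaces differ. Linked antibodies strengthen binding substantially only when both find something to hold, and a weakly attached molecule will tend to leave during washing and subsequent incubations.

Any survivor must then be recognised by the reporter at other epitopes and withstand further washes. Amplification can brighten only the reporter that remains. Raising the signal 50% above background therefore requires cross-recognition on both sides of the sandwich. That is plausible for the closely related SARS-CoV nucleocapsid, but unlikely for common-cold viruses.

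The beads also encounter more mucus and inflammatory protein in symptomatic samples, which could hold reporter nonspecifically. Dilution in LowCross suppresses such weak interactions, and the sample is washed away before the reporter arrives. Single-domain antibodies also lack the Fc region behind many conventional interferences. An occasional viscous sample could read high, but a shift of the whole panel is unlikely.

Both PCR-negative panels should therefore give similar, overlapping signals near background, generally below the 1.5-fold cutoff. An isolated, reproducible positive would merit repeat PCR and a dilution check, but respiratory infection alone should not raise the signal.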